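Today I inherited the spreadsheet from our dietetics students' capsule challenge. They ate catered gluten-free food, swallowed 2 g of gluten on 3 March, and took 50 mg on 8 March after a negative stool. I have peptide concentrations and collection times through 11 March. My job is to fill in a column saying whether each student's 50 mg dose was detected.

I need to count from both dates. A positive on 10 March fits the small dose's window of 0.5–3 days, but also the large dose's window of 0.5 to at least 8 days. The negative stool settles nothing, because excretion after gram doses can pause for days and resume a week or more after ingestion. Concentrations overlap too.

Wherever a student's only positives fit both windows, I will enter "indeterminate, possible carryover". I will explain that this schedule cannot isolate 50 mg. The windows are provisional, and following students given only 2 g would test them.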